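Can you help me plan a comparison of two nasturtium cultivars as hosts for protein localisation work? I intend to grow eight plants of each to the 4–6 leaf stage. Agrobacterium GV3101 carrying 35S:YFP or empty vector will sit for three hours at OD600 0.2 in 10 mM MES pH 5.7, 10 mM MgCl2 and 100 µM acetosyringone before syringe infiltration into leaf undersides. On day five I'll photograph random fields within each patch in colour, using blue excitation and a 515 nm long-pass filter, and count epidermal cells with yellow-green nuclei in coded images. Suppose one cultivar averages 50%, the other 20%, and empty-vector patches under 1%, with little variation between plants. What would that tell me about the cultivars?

My first thought is whether anything besides YFP could look yellow-green. A 515 nm long-pass filter admits chlorophyll fluorescence, and wounding or bacteria can induce fluorescent phenolics. In colour images, though, chlorophyll is red, while phenolics mostly light up walls and dead cells. Free YFP enters nuclei, giving a distinctive object to count. Autofluorescence would have to explain a 30-point gap, yet empty-vector patches given the same wounding and bacteria score under 1% in both cultivars. I can dismiss that.

Next I wonder whether one cultivar simply hides its signal. Wax, pigment or a brighter red background could obscure faint nuclei, but the epidermis is the outermost layer, and I would have to miss 60% of otherwise countable cells to turn 50% into 20%. That seems unlikely with comparable leaves and the same exposure. Differences in how far the suspension spreads should also matter little, because the fields lie within infiltrated patches.

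I would conclude that the first cultivar gives detectable transient expression in about two and a half times as many epidermal cells under these conditions, making it the better starting host for your localisation work. The comparison doesn't separate better T-DNA delivery from stronger expression or weaker silencing, and it applies to GV3101, this promoter and day five. None of that prevents a practical choice, so I would take the 50% cultivar forward and try a known organelle marker alongside your first fusion protein.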